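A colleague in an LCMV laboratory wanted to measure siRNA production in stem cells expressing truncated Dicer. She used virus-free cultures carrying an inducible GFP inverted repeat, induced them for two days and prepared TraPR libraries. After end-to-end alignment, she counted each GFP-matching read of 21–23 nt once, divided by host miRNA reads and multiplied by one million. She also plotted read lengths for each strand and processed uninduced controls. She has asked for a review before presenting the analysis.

The calculation is appropriate as it stands. The reason to question a similar count in this laboratory would be LCMV infection. Viral 5′ ends then supply short RNAs with an untemplated G, which seem to arise mostly without Dicer, are recovered by TraPR and overlap the siRNA window from their 20-nt peak. Such libraries call for soft-clipped alignment and a separate count of those reads.

These cultures contain no virus, and the counted reads come from a cellular GFP transcript. There are no viral segment ends to flag. Removing reads merely because they begin with G would throw away legitimate products.

She should keep her alignment and report 1,000,000 × all 21–23-nt GFP reads from both strands ÷ host miRNA reads. Her existing checks are the right ones to present with it. A peak near 22 nt on both strands supports calling the reads siRNAs, while the uninduced cultures show how much signal comes from leaky expression or background. No reanalysis is needed.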